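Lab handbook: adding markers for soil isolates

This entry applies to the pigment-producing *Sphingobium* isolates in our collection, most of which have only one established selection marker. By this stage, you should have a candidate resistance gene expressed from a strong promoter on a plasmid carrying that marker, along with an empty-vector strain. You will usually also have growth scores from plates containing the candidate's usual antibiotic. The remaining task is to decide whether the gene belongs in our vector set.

1. Before rejecting a gene, test related antibiotics that it should counter, such as neomycin alongside kanamycin for nptII. Failure with one drug need not extend to another.
2. Titrate each drug separately against both strains, because doses do not transfer.
3. Use close steps, subdividing below any dose where both strains first stop. The selective range can span less than twofold.
4. Repeat in broth, since protection absent on agar may appear in liquid.
5. Record each drug and medium separately, so nobody mistakes an untested condition for a failure.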